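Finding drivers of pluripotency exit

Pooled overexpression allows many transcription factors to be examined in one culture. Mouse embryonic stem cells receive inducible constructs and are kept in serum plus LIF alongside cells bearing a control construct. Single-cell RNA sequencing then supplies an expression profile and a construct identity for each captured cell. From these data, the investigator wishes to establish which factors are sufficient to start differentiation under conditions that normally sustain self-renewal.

The most consequential choice is to take the first harvest roughly 24 hours after adding inducer. Longer treatment seems prudent in a medium that resists differentiation, yet effective factors need only 12–24 hours to remodel transcription. Their cells subsequently cycle less often and suffer more death as the rest of the culture expands. By the third day, strong candidates may be too rare for a statistical test. An almost complete list of detected constructs offers little reassurance, since detection takes only one cell.

Score each factor against controls from the same harvest, omitting the screened genes themselves, and tabulate its cell count. Reserve any second collection for about 72 hours, when slower factors may emerge. An early hit that fades should stay on the list and be retested in its own culture, because disappearance does not demonstrate reversion.

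First-day profiles show programs that are just beginning. Assess commitment separately by withdrawing inducer and profiling on day 7. These timings rest on narrow evidence, so run a short time course of markers, growth, and death when changing the cells, medium, or induction system.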